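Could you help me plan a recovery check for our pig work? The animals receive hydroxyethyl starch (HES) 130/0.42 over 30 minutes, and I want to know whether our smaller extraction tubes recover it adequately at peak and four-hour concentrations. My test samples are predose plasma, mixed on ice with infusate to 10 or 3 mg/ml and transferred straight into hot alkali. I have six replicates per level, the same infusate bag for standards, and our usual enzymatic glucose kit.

Your kit is suitable for this job. It detects only unsubstituted glucose, so the thing to establish is whether the starch in your samples matches the starch in your standards.

That match fails once HES has circulated. Substitution rises mostly during the infusion itself, and a total-glucose assay can read roughly 15–30% higher from the first post-infusion draw. Your starch, however, went from the bag into cold plasma and directly into alkali. It underwent no clearance and had essentially no opportunity for enzymatic cleavage, so ordinary infusate calibration applies.

1. Include unspiked portions of the same plasma as blanks. Keep preparing any further spikes on ice and digesting them immediately.
2. Complete the alkaline digestion, then precipitate with ethanol in the smaller tubes. Use the same centrifugation and washing conditions for every replicate.
3. Hydrolyze the pellets with acid, neutralize, and bring them to a fixed volume.
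4. Prepare a dilution series from the bag that brackets both levels. Hydrolyze and neutralize it alongside the pellets, but omit extraction, since extracting these standards would conceal the losses you want to measure.
5. Run the enzymatic assay on everything within its linear range. Read HES concentrations from the infusate curve, accounting for all volume changes.
6. Calculate percent recovery as 100 × (spiked result − plasma blank)/added concentration.
7. Report the mean recovery and coefficient of variation at each level, and compare them with acceptance limits chosen beforehand.

If recovery is poor, look for incomplete precipitation, lost pellets, incomplete hydrolysis, or an unsuitable pH after neutralization. You need neither a second assay nor a substitution correction to interpret these tubes.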